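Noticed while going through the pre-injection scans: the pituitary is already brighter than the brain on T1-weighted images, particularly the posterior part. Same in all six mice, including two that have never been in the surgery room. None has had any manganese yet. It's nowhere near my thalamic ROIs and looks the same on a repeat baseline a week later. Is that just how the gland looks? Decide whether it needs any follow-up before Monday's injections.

Yes, that is how the gland normally looks, and it needs no follow-up. Go ahead with Monday's injections.

The posterior pituitary is naturally bright on T1-weighted images. This is the familiar posterior pituitary bright spot, generally attributed to vasopressin stored with its carrier protein in densely packed secretory granules, which shortens T1. The rest of the gland can also look somewhat brighter than brain, depending on the sequence. Your own observations fit well: it is present in all six mice before any manganese, includes the two that have never been in the surgery room, and is unchanged a week later. There is no reason to hunt for contamination or collect another baseline.

Expect the gland to get brighter after the injections, because it lies outside the blood-brain barrier and readily takes up any manganese that reaches the circulation. Some increase there would not mean that an injection had failed, or that you had found a projection. For the same reason, don't use it as an intensity reference, and leave it outside the brain mask if you normalize to whole-brain signal.

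It won't affect your thalamic ROIs, so keep the acquisition settings as they are and use the scans you already have as baselines. The repeat set is a useful bonus, since the difference between the two weeks in each thalamic ROI tells you how much change to expect from rescanning alone.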